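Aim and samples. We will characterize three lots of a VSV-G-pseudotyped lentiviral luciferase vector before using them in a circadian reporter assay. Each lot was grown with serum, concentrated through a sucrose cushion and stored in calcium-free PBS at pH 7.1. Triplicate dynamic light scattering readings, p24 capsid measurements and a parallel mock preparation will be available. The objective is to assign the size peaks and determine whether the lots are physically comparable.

Expected result. We anticipate a dominant peak around 400-500 nm, since virions can self-aggregate once purification depletes serum. A specification of 100-150 nm could wrongly fail active lots. This expectation derives from one laboratory and will be tested for each lot.

Primary analysis. Lots, diluent and mock will be read unfiltered at constant attenuation and position, and their correlation curves compared. We will compute R = aggregate peak intensity / free-virus peak intensity, without interpreting it as a particle count. Each lot will receive 0, 2 and 10% serum at three vector dilutions, below pH 7.4. R will be plotted against total serum, including carryover, per unit of p24.

Decision rule. We will assign the peak to vector clusters if R declines with increasing serum per virion and two checks agree. Serum-treated aliquots must retain their signal after 0.2 µm filtration, since serum scattering alone reduces R. Anti-VSV-G beads must also deplete the untreated peak.

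Comparability. Lots will be compared at matched vector concentration, serum, pH, calcium and standing time.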